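Seeing normal leg-muscle sensors after killing neurons with Trpv1-Cre, a hurried reader would declare position sense spared. But this tool for targeting pain and temperature neurons also marks, through embryonic expression, position-sensing neurons that serve the back. Inspecting the legs would miss their loss.

Listeria typing has a comparable weakness. A PCR pattern assigned to serotype 1/2b also arises in other serotypes that have lost or gained marker genes, inflating the 1/2b tally. The mechanisms differ, but each identifier covers more than its users have surveyed.

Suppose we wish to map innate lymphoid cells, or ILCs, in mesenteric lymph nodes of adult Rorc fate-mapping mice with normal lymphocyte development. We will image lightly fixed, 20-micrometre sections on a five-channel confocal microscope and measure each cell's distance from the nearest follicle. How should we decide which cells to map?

Any staining rule we choose will silently include whatever else satisfies it. Like Trpv1-Cre, our reporter records history, and it marks αβ T cells too. Those with little CD3 could pass as ILCs, like the mistyped bacteria, and pull our map toward T cell areas.

In flow cytometry, apparent T cells can form roughly 40–80% of the reporter-positive gate despite CD3 and TCRβ exclusion, so CD5-positive cells must be removed. Sections need their own validation, especially as neighbouring membranes overlap. Image reporter, nuclei, a follicle marker, pooled CD3 and TCRβ, and CD5 separately. Compare the CD5-positive fraction with cytometry of matched nodes, and map only CD3-, TCRβ- and CD5-negative reporter cells as candidate ILCs.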